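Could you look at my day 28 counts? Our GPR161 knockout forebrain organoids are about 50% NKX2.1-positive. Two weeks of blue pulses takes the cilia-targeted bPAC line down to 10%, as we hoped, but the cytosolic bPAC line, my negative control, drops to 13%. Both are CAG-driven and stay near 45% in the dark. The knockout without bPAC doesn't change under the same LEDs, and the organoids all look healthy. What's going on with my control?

Your cytosolic bPAC is most likely working, so treat it as an active dorsalizing treatment. With strong CAG expression and two weeks of pulses, either construct can suppress Hedgehog signaling, probably because sustained cytosolic cAMP reaches the cilium, though that mechanism is unproven. The dark and no-bPAC results argue against dark activity or light damage as the cause.

Any ciliary advantage is more likely at lower doses, and 10% versus 13% may simply be the floor. Keep the intensity fixed and try 100%, 30%, 10% and 3% of your current pulse number in both lines, reading GLI1 and PTCH1 by qPCR after 24 to 48 hours. Take the dose that best separates them through to day 28, ideally in three differentiations. Compare the two dark-minus-light drops through a construct-by-light interaction with a confidence interval.

Compare expression by the tag as well, because the cytosolic line may simply make more enzyme, and measure total cAMP in samples lysed immediately after a pulse. If it is much higher, choose a dimmer clone or a weaker promoter. Targeted sensors can show whether ciliary cAMP rises too.

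If the curves still overlap at matched cAMP, you can't claim a cilium-specific effect in this system. Should NKX2.1 fall while GLI1 holds steady, consider a Hedgehog-independent effect of cAMP on differentiation.

For a true negative control, use catalytically dead ciliary bPAC, and treat the cytosolic line as your test of location. Staining spare sections for PAX6 will show whether both lines really became dorsal.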